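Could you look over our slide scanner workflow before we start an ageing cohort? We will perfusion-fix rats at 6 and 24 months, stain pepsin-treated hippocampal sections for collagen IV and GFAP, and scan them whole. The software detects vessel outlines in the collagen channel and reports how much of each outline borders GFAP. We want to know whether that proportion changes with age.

In perfusion-fixed rat brain, the vessels richest in GFAP often barely stain for collagen IV, despite pepsin and even in healthy animals. Your software would skip them and read low. Detect vessels with an independent label, such as a cold-perfused fluorescent dextran–acrylamide cast. The evidence is thin, so pilot both ages, confirming that the label continues through GFAP-dense stretches and that GFAP matches conventionally fixed controls. In mice, tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area. Then divide GFAP-bordered outline length by total outline length from the new channel.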